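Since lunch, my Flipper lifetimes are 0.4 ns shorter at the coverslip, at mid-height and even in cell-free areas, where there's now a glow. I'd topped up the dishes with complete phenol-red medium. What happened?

The top-up almost certainly added fluorescent background. Phenol red and other medium components contribute their own decay, pulling the fitted lifetime down, and serum can bind Flipper and add to the glow. A tension change wouldn't light up cell-free areas.

- Rinse twice with warm, phenol-red-free, serum-free imaging medium, and restain with 1 µM Flipper for 15 minutes if the cells are dim. The glow should vanish and lifetimes recover.
- To confirm, image the complete medium alone, then with probe. Glow only with probe points to serum binding.
- If the glow survives the exchange, check for room light or changed detection settings.

Keep the afternoon data separate. Including a cell-free decay as background in the fit may rescue them, but repeat anything important.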